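Imaging a dome of gel is meant to count the organoids grown from adrenal tumour cells planted in it. These cells migrate, however, and organoids form outside the dome, so the count runs low unless the whole well is scanned. In general, keeping one compartment represents the sample only if the target stays in that compartment.

**Exercise.**

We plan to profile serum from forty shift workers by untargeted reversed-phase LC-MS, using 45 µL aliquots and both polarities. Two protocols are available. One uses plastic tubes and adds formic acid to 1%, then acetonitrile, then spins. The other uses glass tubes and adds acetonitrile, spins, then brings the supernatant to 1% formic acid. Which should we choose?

**Solution.** Both protocols keep a single compartment, and so both will miss anything that settles in the other. The supernatant corresponds to the dome, and the protein pellet to the unexamined floor of the well. Hydrophobic metabolites probably ride down on carrier proteins, leaving weaker signals in which differences between workers could be overlooked. We cannot simply widen the scan, because precipitated protein cannot go onto the column. Anything bound must be freed before the separation.

Choose the first protocol. Acidifying serum to 1% beforehand strengthens both polarities and improves reproducibility, chiefly in positive mode, whereas acidifying the finished extract gives no gain in signal. Add 5 µL of 10% formic acid to each aliquot, without skimping, vortex for 30 seconds, and add 200 µL of cold acetonitrile.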